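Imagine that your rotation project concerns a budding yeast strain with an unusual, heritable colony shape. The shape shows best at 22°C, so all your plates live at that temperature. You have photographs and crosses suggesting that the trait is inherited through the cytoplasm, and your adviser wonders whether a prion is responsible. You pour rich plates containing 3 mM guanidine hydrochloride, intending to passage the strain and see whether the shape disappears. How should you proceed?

Start with the temperature. We think of three millimolar as gentle because we normally use it at thirty degrees. At twenty-two, it can hold back perfectly ordinary yeast, sometimes so much that no colonies appear. An empty plate would not tell you that your strain needs its prion, or Hsp104.

So first, ask whether you can treat at thirty and return to twenty-two, off the drug, to look at shape. If you can't, choose the warmest controlled temperature that suits the experiment.

Second, at that temperature, try zero, half, one, two and three millimolar. Spot serial dilutions of your strain beside wild type. Why not just streak? Because a streak can grow where diluted cells fail. Put wild type on plates from the same pour at thirty, too. If it grows normally, your medium is probably fine.

Third, measure colonies at matched times, then put the plates back, since slow colonies may still arrive. Divide the count with drug by the count without, correcting for dilution. That is your relative plating efficiency. Keep the highest concentration that consistently gives isolated colonies.

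Fourth, show that this concentration cures. Take a known prion reporter through single-colony passages, alongside an untreated control, and score the cured fraction on drug-free medium. Prions are diluted out as cells divide, so a week spent arrested earns you nothing.

Fifth, if no concentration does both jobs, express dominant-negative Hsp104 transiently. Overexpressing normal Hsp104 works for [PSI+], but don't rely on it for an unknown prion.

Finally, if your strain seems unusually sensitive, compare its treated-to-untreated growth ratio with wild type's, at the same temperature and a dose wild type tolerates. Blame Hsp104 only if deleting the gene does the same thing without drug.

Our knowledge here comes from qualitative plates of a few laboratory strains. The mechanism is unproven and no temperature threshold is established, which is why you run your own pilot.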